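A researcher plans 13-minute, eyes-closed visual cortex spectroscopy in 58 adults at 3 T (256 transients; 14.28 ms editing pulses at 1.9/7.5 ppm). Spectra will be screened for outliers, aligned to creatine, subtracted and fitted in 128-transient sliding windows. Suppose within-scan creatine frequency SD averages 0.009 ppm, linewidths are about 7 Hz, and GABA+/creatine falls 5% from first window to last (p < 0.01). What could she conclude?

Edited spectroscopy isolates GABA by subtracting spectra acquired with and without a selective pulse at 1.9 ppm. That pulse also partly edits macromolecules coupled at 1.7 ppm, hence the name GABA+. Alignment reduces subtraction errors, but cannot undo changes in editing efficiency caused by frequency drift.

Could drift produce this fall? An SD of 0.009 ppm is about 1.1 Hz. Even if it were all steady drift, the first and last windows would differ by only about 2 Hz, against a pulse bandwidth of roughly 80 Hz. GABA editing would barely change. Macromolecules lie on the pulse's flank and are more sensitive, but would shift GABA+ by roughly 2%, and only if everyone drifted the same way. That could affect the size of the decline, but is unlikely to account for it. Linewidths of 7 Hz indicate good shimming.

She could conclude that visual cortex GABA+/creatine declines modestly, by about 5% as measured, during eyes-closed rest. Attributing this to eye closure itself would require an eyes-open comparison.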